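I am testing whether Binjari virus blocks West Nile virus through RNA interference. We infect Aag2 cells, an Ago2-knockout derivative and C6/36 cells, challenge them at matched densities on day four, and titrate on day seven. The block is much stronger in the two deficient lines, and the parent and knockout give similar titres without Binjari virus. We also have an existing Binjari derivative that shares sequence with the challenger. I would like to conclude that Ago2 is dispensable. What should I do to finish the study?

That conclusion depends first on showing comparable viability. Without RNA interference (RNAi), a usually harmless virus can cost a culture more than half its viability within days, leaving it unable to support the challenger. This could hide the loss of Ago2-dependent exclusion. Density matching cannot prevent later deterioration, and controls without Binjari virus cannot show the harm it causes. The first three steps matter most.

1. Follow all three lines with Binjari virus alone, alongside mocks, through day seven.
2. Examine them daily and run MTT assays on parallel wells, including on challenge and harvest days. Calculate 100 × infected signal / mock signal separately for each line. This reflects both metabolism and cell number.
3. Keep matching densities, and report log10(challenge-only titre / pre-infected titre) beside viability. Mark titres near the detection limit, where differences can disappear. If stronger suppression accompanies poorer health, report probable cytopathic effects and leave Ago2's role open. If health is comparable, the concern recedes.
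4. Make parental Aag2 cells your main model.
5. Add persistently infected cultures, passaged until growth and appearance are normal and titres are stable. Allow 10–30 passages, although the knockout may not survive. Healthy deficient cultures can retain some exclusion. Persistent cultures also make much less virus, so this comparison does not isolate damage.
6. Include an unrelated challenger, such as Sindbis virus. Suppression seen only in damaged cultures suggests a nonspecific effect, though healthy cells can also exclude unrelated viruses.
7. Test RNAi in parental cells by comparing Binjari virus with your derivative. Shared sequence may add severalfold suppression. Confirm that this advantage disappears with an unmatched challenger and that 21-nucleotide RNAs map to both strands of the shared region.

The evidence linking damage to stronger suppression is narrow and correlational, so rely on your own paired measurements for effect sizes.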